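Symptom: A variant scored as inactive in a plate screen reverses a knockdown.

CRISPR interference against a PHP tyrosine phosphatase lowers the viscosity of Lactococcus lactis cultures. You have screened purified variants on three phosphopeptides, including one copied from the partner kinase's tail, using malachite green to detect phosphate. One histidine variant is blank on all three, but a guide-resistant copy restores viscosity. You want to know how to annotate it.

Action: Record it as "inactive on peptides" until you have assayed the folded kinase. Even a peptide from the right site lacks most of the partner's contact surface. Those contacts, or simply more time, might let a weakened enzyme finish the job, so three blank wells can share one blind spot. The frequency of this mismatch is unknown.

Incubate 5 µg each of variant and autophosphorylated kinase domain in 50 µl at pH 8 with 1 mM manganese chloride for two hours at 37°C. Test an alanine substitution of the motif III catalytic arginine too, and include wild-type, EDTA, and enzyme-free reactions. By immunoblot, determine phosphotyrosine per unit of kinase and normalize to the enzyme-free value. Reserve the label "inactive" for variants that stay near one while wild type falls.

Repeat the knockdown rescue with such a variant, after checking that it folds and accumulates. Persistently low viscosity suggests that catalysis is needed. Restored viscosity with a hyperphosphorylated kinase favors a noncatalytic function, which you should confirm in a deletion because knockdowns leave some native enzyme.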